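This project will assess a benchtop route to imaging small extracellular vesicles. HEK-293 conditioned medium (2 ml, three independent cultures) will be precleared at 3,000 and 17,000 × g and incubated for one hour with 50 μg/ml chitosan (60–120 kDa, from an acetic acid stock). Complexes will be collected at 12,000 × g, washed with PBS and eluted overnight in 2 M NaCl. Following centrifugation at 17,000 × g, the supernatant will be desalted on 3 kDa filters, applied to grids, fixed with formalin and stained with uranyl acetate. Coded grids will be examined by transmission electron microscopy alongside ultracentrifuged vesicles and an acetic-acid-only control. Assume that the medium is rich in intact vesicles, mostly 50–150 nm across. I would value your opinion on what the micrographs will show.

The outcome depends on whether vesicles are captured, released and delivered to the grid intact. Preclearing removes cells, debris and larger vesicles while leaving most 50–150 nm particles suspended. Chitosan associates with their negatively charged surfaces and, being poorly soluble near neutral pH, forms complexes that sediment at 12,000 × g. Strong salt weakens the electrostatic binding, so released vesicles remain in the next supernatant and are readily retained by a 3 kDa filter.

One concern is that chitosan could form particles resembling vesicles. The filter would retain any carried-over polymer, and the acetic-acid-only control cannot reveal this. However, only 100 μg is added per sample, and neutral, concentrated salt favours its remaining aggregated and being removed at 17,000 × g. Small surviving particles would generally appear as irregular clumps, strands or solid bodies. To mislead, they would have to be numerous and also mimic the rim and collapsed centre of a membrane vesicle, which is unlikely to dominate a vesicle-rich preparation. Unconditioned medium processed with chitosan would provide a direct check.

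A second concern is loss or damage during elution. Exposure to 2 M NaCl can shrink vesicles osmotically, but it does not dissolve lipid bilayers, and desalting precedes fixation. Release will probably be incomplete, yet imaging requires only modest recovery when the eluate is concentrated to a small volume.

The micrographs should therefore show recognisable, membrane-bounded, round or cup-shaped vesicles, mostly around 50–150 nm or slightly smaller after drying, with the cup shape arising from grid preparation. They should broadly resemble the ultracentrifuged vesicles, although counts may differ and some clustering or amorphous background is likely. The acetic-acid-only control should contain few or none, because free small vesicles sediment poorly at 12,000 × g.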